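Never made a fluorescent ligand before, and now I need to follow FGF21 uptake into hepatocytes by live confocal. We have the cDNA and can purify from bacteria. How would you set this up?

I'd put a single small dye on an engineered cysteine. FGF21 uses its C-terminus to bind beta-Klotho and its N-terminus to activate FGFR, so an exposed internal site is the safest starting point.

1. Express mature FGF21, without its signal peptide, as a cleavable His-SUMO fusion. Make two variants with a cysteine at different exposed positions away from both ends. Keep the native disulfide, for which SHuffle cells induced overnight at 16 to 20 °C are helpful.

2. Purify on nickel, cleave the tag, and finish with size exclusion. Remove endotoxin for primary cells.

3. Free the added cysteine with mild reduction, using about equimolar TCEP, then desalt. React 50 µM protein with a threefold to fivefold excess of Alexa Fluor 647 maleimide at pH 7 for one to two hours in the dark. Far-red avoids much of the hepatocyte autofluorescence. Wild-type protein treated alongside should remain unlabeled.

4. Remove free dye by size exclusion, confirm one dye per protein by intact mass, and compare ERK phosphorylation with unlabeled FGF21 at 10 minutes.

5. Establish imaging in cells expressing beta-Klotho and FGFR1c first. Hepatocytes have beta-Klotho but mostly FGFR4 and little FGFR1c, so even a good probe may give weak uptake.

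6. Plate hepatocytes on collagen-coated glass, serum starve for two hours, and add 10 to 50 nM ligand in phenol red-free medium with 0.1% BSA. Image every minute or two for an hour at 37 °C. A 10 minute pulse followed by washing reduces background.

7. Include a 100-fold excess of unlabeled FGF21 as a specificity control, since hepatocytes pinocytose actively. An endpoint acid wash distinguishes internalized from surface ligand.

For a quick pilot, NHS ester labeling at about one dye per protein avoids cloning, though the mixed product needs the same activity check. If surface fluorescence obscures uptake, use pHrodo, which brightens in acidic endosomes.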